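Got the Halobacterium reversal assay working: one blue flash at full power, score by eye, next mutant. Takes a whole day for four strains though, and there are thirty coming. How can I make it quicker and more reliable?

Automate the flash and score from video, so each trial measures dozens of cells.

1. Trigger the LED or shutter from the acquisition software. Under dim red observation light, record 10 seconds before and after each flash.
2. Run a wild-type dose series once and choose a flash that reverses about 50 to 70% of cells, since full power can hide partial defects.
3. Record roughly 100 swimming cells per strain with no flash, that dose and full power, keeping temperature and growth phase constant.
4. Track with TrackMate and count reversals in a fixed window set from wild type, checking a few movies blind by eye.

Aim for eight to ten strains daily plus wild type, then confirm hits with independent cultures. Stagger inoculations now, as growth may become the bottleneck.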